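A hasty analyst might declare milk free of fluorinated pollutants after finding none in the final eluate from amine-coated magnetic particles. However, an earlier acetone wash, meant for fat, can remove most of them, probably because they are held partly by hydrophobic attraction.

A microscopist might similarly decide that zinc barely assembles the protein vimentin, since little appears on electron microscope grids. Large bundles do form, but are probably lost as grids are blotted and washed. Both observers mistake a failure of recovery for absence.

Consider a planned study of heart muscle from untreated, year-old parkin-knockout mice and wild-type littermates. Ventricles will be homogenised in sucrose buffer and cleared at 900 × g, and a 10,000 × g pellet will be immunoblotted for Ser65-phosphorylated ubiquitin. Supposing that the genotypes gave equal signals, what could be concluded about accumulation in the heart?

Here too, a negative claim would rest on one retained portion, although a target with unusual properties may travel elsewhere. The rejected pellet and supernatant are equivalent to the acetone wash, and any enlarged mitochondria to the bundles. In parkin-null flies, such enrichment conceals most of the accumulation visible in whole-animal lysate, probably because the marked organelles are swollen and disrupted. Mouse heart may or may not suffer this loss. Equal signals would establish only that the recovered fractions were similar.

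A claim about the tissue requires the approach used for flies: dissolve membranes before discarding anything. Homogenise part of each heart directly in cold RIPA with protease and phosphatase inhibitors. Blot this beside every pellet and supernatant from the remainder, for both genotypes. If total lysates reveal a difference that the mitochondrial pellets lose, use total lysates for the study.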